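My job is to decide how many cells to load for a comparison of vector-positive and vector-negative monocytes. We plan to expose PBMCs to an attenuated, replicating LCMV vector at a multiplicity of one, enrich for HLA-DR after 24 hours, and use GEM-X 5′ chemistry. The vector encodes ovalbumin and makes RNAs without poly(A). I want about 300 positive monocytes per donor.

The calculation needs a detection rate, and I am about to guess one for a target that lacks the handle the assay is meant to grab. Such guesses confuse design with performance. A capture step can have other ways of catching a molecule, so its real yield has to be looked up or measured.

If I treated tailless LCMV RNA as a rare accident in an oligo-dT library, I would budget for far too many lanes, or call the comparison unaffordable. In fact, the standard 5′ kit detects it in about a third of monocytes under these conditions, possibly through internal priming. Nothing about the primer's design would have given me that figure.

So roughly 900 recovered monocytes should supply my 300 in a typical donor. Donors vary considerably, so I'll aim for twice that, setting the load from each sample's monocyte fraction. The primer stays as supplied, and I'll request at least 30,000 reads per cell. Before alignment, I'll append the NP, GP, L, Z and ovalbumin coding sequences to the human reference as annotated genes, using it for mocks as well. Any vector count will make a cell positive, unless lymphocytes and empty droplets show enough background to warrant a higher threshold.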